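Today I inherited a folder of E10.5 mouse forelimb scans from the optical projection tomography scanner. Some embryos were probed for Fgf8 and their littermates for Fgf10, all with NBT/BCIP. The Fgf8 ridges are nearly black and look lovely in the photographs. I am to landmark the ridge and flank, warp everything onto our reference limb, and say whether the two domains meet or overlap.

Those black ridges will have blocked the autofluorescence I need for landmarking. My instinct says that points placed too deep will push Fgf8 outward and open a gap, but the known error runs inward. I should expect Fgf8 in the mesenchyme, falsely overlapping Fgf10, and label that band as probably artefactual. I'll request fresh embryos, without glutaraldehyde, for peroxidase and fluorescent tyramide detection. That may shrink the band, though no warp will reliably separate these touching layers. To answer the actual question, I'll examine the unwarped scans and cut sections.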